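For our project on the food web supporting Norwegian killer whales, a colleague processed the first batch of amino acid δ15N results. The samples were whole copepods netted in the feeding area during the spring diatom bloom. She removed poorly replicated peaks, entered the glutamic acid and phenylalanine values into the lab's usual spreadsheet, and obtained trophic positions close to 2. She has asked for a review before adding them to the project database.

A value near 2 would be a warning if it came from the whales themselves. In cetacean skin, Glu − Phe can increase too little with each trophic step, making predators look like grazers. There one would try the proline formula, TP = 1 + (Pro − Phe − 3.1)/4.5. Its record across labs is mixed, so one would first check it against known diets and then compare only within a population and tissue.

This batch, however, consists of copepods feeding in a diatom bloom. The conventional constants are well suited to small aquatic consumers in algal food webs, and the difficulty with whale tissue does not carry over to plankton from the same water. Her calculation is the appropriate one:

TP = 1 + (Glu − Phe − 3.4)/7.6.

The answer also makes biological sense. Algae occupy level 1, so animals that mainly graze on them belong near level 2. She has already dealt with unreliable peaks, and there is no reason to recalculate. She should enter the values as they stand, with the equation and the usual propagated uncertainty.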